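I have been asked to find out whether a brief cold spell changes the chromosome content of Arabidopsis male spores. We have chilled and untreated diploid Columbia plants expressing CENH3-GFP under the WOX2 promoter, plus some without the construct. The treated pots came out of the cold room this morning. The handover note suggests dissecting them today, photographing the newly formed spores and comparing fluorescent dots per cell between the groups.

The dots a spore displays depend on its development as well as its chromosomes. Meiosis fixes the chromosome number, but WOX2-driven centromere labeling does not appear until the late uninucleate stage. From the meiocyte through the tetrad and early free spore, there is usually a solitary green dot of natural autofluorescence instead. Even nontransgenic plants have it until the mid-uninucleate stage.

If I score today's newborn spores, both groups could read one, and I could miss a real cold effect. The essential change is to let the cells that underwent meiosis in the cold reach the late uninucleate stage. Waiting too long brings mitotic doublets, diffuse vegetative signal and condensed generative nuclei.

While they develop, I will verify the line. It should have WOX2 driving the fusion, since 35S and LAT52 are unsuitable, and it must keep its own CENH3 because the C-terminally tagged protein cannot stand in for it.

Next I will photograph progressively older buds from untreated reporter and construct-free plants with one fixed imaging setup. My window opens once the natural dot is gone and nuclear GFP dots are sharp. Not every lab gets the same outcome, so I will check this locally, including in chilled plants.

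Then I will sample on successive days, choosing only swollen, vacuolate spores whose single nucleus is decondensed and free of doublets. For each treatment I want three replicates of at least 100 spores, scored through z-stacks spanning the nucleus. I will mark exceptionally bright or broad dots as probable overlapping centromeres.

Finally, I will compare the full chilled and untreated distributions. Five is normal, six or seven indicates gain, and nine or ten probably means an unreduced spore. Four is ambiguous, because I should expect a tenth or more of normal spores to read low. To establish loss, I will need meiosis II spreads and tetrads examined for micronuclei.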